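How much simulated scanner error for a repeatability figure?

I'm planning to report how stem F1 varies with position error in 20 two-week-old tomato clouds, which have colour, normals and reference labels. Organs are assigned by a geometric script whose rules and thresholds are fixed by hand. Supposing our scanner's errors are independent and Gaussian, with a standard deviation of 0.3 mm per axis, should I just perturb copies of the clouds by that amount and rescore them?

Yes. Going far beyond realistic noise matters when you train a segmentation network on a small set of young tomato clouds with colour and normals. There, light jitter barely helps, while 4-11% of plant height largely prevents overfitting and improves stem F1.

Your script has fixed rules and learns nothing from the perturbed copies, so there is no training for heavy noise to improve. Your noise only has to represent the scanner. Add independent Gaussian errors of 0.3 mm per axis, rerun the script on each copy, and report the mean and spread of stem F1.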